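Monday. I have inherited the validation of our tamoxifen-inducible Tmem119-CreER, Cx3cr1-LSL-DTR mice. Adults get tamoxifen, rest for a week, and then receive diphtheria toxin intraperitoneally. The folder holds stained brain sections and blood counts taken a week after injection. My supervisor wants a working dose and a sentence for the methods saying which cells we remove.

Which cells have both genes switched on when tamoxifen arrives? Induction avoids developmental labeling, but lung interstitial macrophages still express Tmem119 and Cx3cr1 in adults. With constitutive Cre, they disappear at around a tenth of the dose that reduces microglia. I cannot assume that ratio for our line, so I need to titrate it myself.

First I will screen both genes in a whole-body expression atlas and collect every plausible organ, lung included. After identical induction, I will give 0, 50, 150 or 500 ng, with toxin-treated littermates lacking the receptor as controls. Brain and peripheral organs come out together on days 1, 3 and 7, and during our experimental window. Simply adding lung to the existing harvest could mislead me, since these cells can be back within a week.

I need absolute counts of CD64-positive interstitial macrophages, after excluding the abundant CD11c-high alveolar cells that could hide their loss. If no dose is selective, I will report that and keep a low-dose comparison group with verified lung depletion and intact microglia.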